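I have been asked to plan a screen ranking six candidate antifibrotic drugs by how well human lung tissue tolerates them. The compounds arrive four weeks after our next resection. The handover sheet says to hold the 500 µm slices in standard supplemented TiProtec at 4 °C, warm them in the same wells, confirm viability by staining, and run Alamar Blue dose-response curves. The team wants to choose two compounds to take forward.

My ranking depends on untreated controls having enough activity for a drug-induced drop to show. Four weeks with deferoxamine and LK 614 could leave only about a fifth of the signal I would get without those chelators. I could be fitting curves to noise, and staining would not warn me because membranes can remain intact.

So I will omit both. After an overnight rest, I will record the donor's baseline and randomize punches into storage. On day 28, I will rewarm them in place for three hours at 37 °C and run a two-hour Alamar Blue assay in triplicate. Before dosing, I will calculate 100 × (stored − blank) / (baseline − blank). Normalizing only to stored vehicle controls would conceal the loss.

The evidence is slim, so some matched punches will get chelators as a check. Even without them, I expect about half the fresh activity, and I will confirm our two picks on fresh tissue. Any efficacy follow-up belongs within 14 days, since fibrotic responsiveness is untested after that.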